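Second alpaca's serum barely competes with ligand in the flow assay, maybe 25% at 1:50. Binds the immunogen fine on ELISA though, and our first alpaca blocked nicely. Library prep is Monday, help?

I'd go ahead on Monday. Serum competition reflects the whole response, mostly conventional IgG, and selection can recover blocking VHHs too rare to show up in it. Most likely this alpaca just favored nonblocking epitopes, but check that its serum sees native target.

1. Before Monday, titrate both animals' sera and their preimmune bleeds on target-positive and target-negative cells, starting at 1:50. Good specific staining with weak competition means blockers are a minority, and you can fix that during panning.

2. If ELISA is strong but cell staining is poor, the response is probably against the tag, fusion partner or misfolded protein. Test an unrelated protein with the same tag, and check whether the immunogen lot binds ligand. This is the result that would make me boost again, using properly folded protein or target-expressing cells, and rebleed about a week later.

3. If both ELISA and staining titrate out well before the first animal's, it's simply a weaker response, which a single ELISA dilution can hide. Another boost may help, though the library is still worth making.

4. Repeat the competition with both sera side by side from 1:10, preincubating for 30 minutes and using ligand near its EC50. Excess ligand can mask blocking, so if the first serum now looks weak too, lower the ligand. Inhibition that rises with serum concentration and exceeds preimmune is encouraging.

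Whatever you find, process the blood promptly and bank spare lymphocytes in TRIzol at minus 80. That lets you postpone the cloning without losing the bleed.

For selection, pan on native target, deplete against the tag, and either elute with excess ligand or subtract phage that bind the preformed target and ligand complex. Screen a few hundred periplasmic extracts directly for blocking, since ranking by ELISA signal will favor the dominant nonblockers. Keep the two animals' libraries separate, and if you have cells or RNA from the first alpaca, make that your main source of blockers.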